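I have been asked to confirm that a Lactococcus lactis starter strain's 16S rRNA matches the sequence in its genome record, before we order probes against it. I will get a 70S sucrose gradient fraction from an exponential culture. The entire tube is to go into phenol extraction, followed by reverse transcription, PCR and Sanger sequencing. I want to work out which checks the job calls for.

Does it matter what state the ribosomes are in? It would if I wanted a monomer control for cryo-EM. L. lactis makes long-form hibernation promoting factor, and its dialyzed 70S fraction can show lots of 100S dimers on grids even when it comes from dividing cells. But all of my sample goes into phenol, which strips the proteins away. A ribosome has the same rRNA sequence whether or not it had a partner, so a screening grid could not affect my answer.

That leaves the ordinary procedure.

1. I will keep the fraction cold and use RNase-free tubes and solutions, since I need long, intact templates.
2. I will extract with acid phenol and chloroform, precipitate the aqueous phase with sodium acetate and ethanol, wash the pellet with 70% ethanol and dissolve it in water.
3. I will treat the RNA with DNase and clean it up again. This step matters most, because leftover genomic DNA would amplify with the same primers and I would be reading the gene.
4. I will measure the concentration and check on a gel that the 16S and 23S bands are intact.
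5. I will reverse transcribe from a primer near the 3′ end of the 16S rRNA, with a parallel tube lacking reverse transcriptase.
6. I will amplify overlapping segments with a proofreading polymerase, including a water blank. Both negative controls must stay empty.
7. I will sequence both strands, trim poor base calls and align the reads to the record. At any mixed peak, I will check whether the genome's rRNA operons differ. The probe sites must lie between my primers to be verified.

I will extract the fraction as it arrives and order the probes once the reads confirm their target sites.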